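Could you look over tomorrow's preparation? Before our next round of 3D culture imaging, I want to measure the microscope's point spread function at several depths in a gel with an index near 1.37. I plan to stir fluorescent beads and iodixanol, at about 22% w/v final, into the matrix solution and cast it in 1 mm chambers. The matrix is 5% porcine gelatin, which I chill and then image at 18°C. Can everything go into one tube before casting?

Yes, mix everything together and cast as planned. Iodixanol causes trouble when native collagen I has to assemble into fibrils at 37°C, where even 3% can keep it liquid. Your matrix is gelatin, which sets on cooling without that fibril assembly and can do so in 22% iodixanol. You therefore need no separate soaking step. Dissolve the gelatin warm, add the iodixanol and beads, and check the index, adjusting for the gelatin's own contribution. Then fill and seal the chambers, chill until firm, and image at 18°C.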